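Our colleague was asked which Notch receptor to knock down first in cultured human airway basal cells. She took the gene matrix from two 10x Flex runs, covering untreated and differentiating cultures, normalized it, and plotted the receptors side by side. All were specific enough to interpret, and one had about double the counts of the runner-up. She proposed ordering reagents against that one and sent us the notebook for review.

The order should wait until we have seen the counts behind each total. Flex adds together roughly three probe pairs per gene, and the strongest can outcount another by more than a hundred to one. Commonly only one or two contribute much. If the runner-up has one productive probe and the leader has three, a twofold lead could appear without any excess of RNA.

Please return to the raw probe-by-barcode matrices and restrict them to called cells. With both conditions combined, compute every probe's mean, leaving zeros in, and divide it by the best mean for the same gene. Inspect these ratios, disregarding barely detected receptors.

As a second analysis, discard probes scoring below 0.2, using an identical list for the two runs. Divide each cell's remaining counts for a gene by the number of probes kept, and normalize afterward. Rerun with thresholds of 0.1 and 0.3. Make sure that the strongest probes appear in the expected cell types and that discarded ones do not identify a rare population.

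This procedure has not been shown to be closer to the truth. If the leader changes between analyses, test both receptors. Your original sums remain suitable for integer-count models and usually for following one receptor across conditions.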